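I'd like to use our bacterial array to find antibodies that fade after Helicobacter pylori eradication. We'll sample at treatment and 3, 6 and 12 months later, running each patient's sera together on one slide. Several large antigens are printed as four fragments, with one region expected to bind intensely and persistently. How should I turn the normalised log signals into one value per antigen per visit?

Batch drift would be most people's concern, but sharing a slide takes care of that.

I'd look instead at combining one large, durable signal with smaller ones that may be changing. Any score that follows only the largest inherits its steadiness, whichever way the others go.

If you took the brightest fragment, the persistent region could win at every visit while binding elsewhere waned, and you'd reject a useful marker. The evidence concerns rising responses in infants, so verify that it applies to your falling ones.

Correlate fragment pairs across each patient's visits, average over pairs and patients, and flag bright antigens that do no better than background proteins. Plot their fragments and check for saturated spots. Where the dominant one holds level as others decline, average all four log signals, without dropping it. A one-unit fall in the other three then appears as 0.75. If the average still barely moves, also present the persistent region and the remainder separately.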